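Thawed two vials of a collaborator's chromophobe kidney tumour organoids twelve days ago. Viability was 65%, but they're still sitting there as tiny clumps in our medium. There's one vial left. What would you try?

I'd keep the last vial frozen and move the existing clumps into your collaborator's exact medium, ideally an aliquot of theirs. A medium mismatch is the likeliest fixable cause, although chromophobe cultures are often very slow, and twelve quiet days doesn't mean they're lost. Ask for their matrix, seeding density, usual recovery time and a photo of a normal thaw. Until you have their medium, make sure yours contains fresh EGF (usually 50 ng/mL), since adult kidney tumour organoids generally need it, though that's less certain for chromophobe.

Meanwhile, check whether the clumps are alive. Bright, smooth-edged clusters are encouraging, whereas dark, crumbling ones are probably dying. Calcein AM and propidium iodide on a small sample will settle it.

Low density is the next suspect. If they're sparse, recover them gently in cold medium with BSA-coated tips, spin at 200 to 300 g for five minutes, and pool them into a half or a third of the original volume, using at least 70% matrix. Skip enzymes, since intact clumps survive better. Add 10 µM Y-27632 for the first week and feed every three days. If there's enough material, keep one dome in your medium at the same density for comparison.

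Photograph the same fields twice a week and allow another two to three weeks without splitting. Growth only in their medium implicates your recipe, while growth in both suggests they needed crowding or time. Continued decline in both points towards freezing or shipping damage, so ask whether that batch recovers in their hands.

Use the last vial only once you have their conditions ready. Thaw it quickly at 37°C, dilute gradually, wash once and seed densely into one or two small domes with Y-27632. If the batch is doubtful, ask for a live culture or a different freeze first.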